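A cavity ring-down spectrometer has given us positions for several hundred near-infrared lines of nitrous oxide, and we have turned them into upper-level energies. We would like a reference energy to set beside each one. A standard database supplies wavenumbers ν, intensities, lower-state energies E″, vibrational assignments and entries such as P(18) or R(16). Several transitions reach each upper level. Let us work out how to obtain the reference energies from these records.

The natural first move is to average E″ + ν by upper label. But J′ = J″ + m, where the branch letter supplies m = −1, 0 or +1. Since rotational energy is approximately BJ(J + 1), with B the rotational constant, an error of one in m files a correct energy under a level about 2BJ away. Even standard databases can contain many such errors. Lower assignment, wavenumber and intensity survive a miswritten letter, so use those three to match records to the database's parent list. Repair the branches, confirming against trusted levels, and only then average.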